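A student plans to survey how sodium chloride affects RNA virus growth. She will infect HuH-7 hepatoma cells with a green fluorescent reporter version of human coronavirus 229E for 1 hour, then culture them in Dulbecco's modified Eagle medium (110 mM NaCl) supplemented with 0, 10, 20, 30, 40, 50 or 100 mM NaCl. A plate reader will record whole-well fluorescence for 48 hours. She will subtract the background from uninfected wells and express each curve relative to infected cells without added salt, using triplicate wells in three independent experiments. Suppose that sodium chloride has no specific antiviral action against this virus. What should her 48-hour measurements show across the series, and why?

Her measurements should still fall at the high end of the series. Fluorescence will probably stay near 100% of control with 10 or 20 mM added salt, may decline through 30 to 50 mM, and should be markedly lower at 100 mM. The exact shape cannot be predicted.

The reason is that the virus depends on cells that are themselves sensitive to salt. The medium starts at roughly 330 mOsm/kg, and each millimole of NaCl contributes nearly two milliosmoles. Adding 10 or 20 mM raises osmolality by only about 6 to 12%, which cells generally accommodate. Adding 50 mM takes it to roughly 420 mOsm/kg, and adding 100 mM takes it to roughly 520.

Could that be enough to harm the host cells? At the top dose, sustained for two days, it is. Such hypertonicity shrinks cells, suppresses protein synthesis, arrests division and can cause death. Whole-well fluorescence depends on both the number of infected cells and how much reporter each makes, so it will drop without any specific antiviral action. Subtracting uninfected background does not correct for this, and the reference wells experience none of the stress. Replication will simply reproduce the decline.

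She should measure cell number and viability in uninfected wells at every dose, and run an osmotically matched series, using about 200 mM sorbitol or mannitol for the highest dose. A similar fall with the sugar alcohol would point to general osmotic stress.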